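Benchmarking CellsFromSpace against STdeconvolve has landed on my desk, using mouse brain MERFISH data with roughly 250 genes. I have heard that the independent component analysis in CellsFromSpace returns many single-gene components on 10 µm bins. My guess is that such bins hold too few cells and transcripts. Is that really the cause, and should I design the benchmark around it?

The effect is real in mouse brain with this sort of panel, though I cannot assume it holds in every section. My explanation is only a candidate. Small bins might instead resolve real patterns of individual genes, such as transcripts concentrated in cell bodies or processes. So I will plan around the effect without calling those components noise or treating a higher count threshold as a cure.

Widening the bins reduces single-gene components, mostly by 20 µm, and scattered cell types are still recovered at 40 µm. That makes 40 µm a reasonable start, without establishing it as the most accurate width.

Both tools will get the same bins, each holding at least five transcripts. STdeconvolve takes raw counts. For CellsFromSpace, I will apply sctransform to all genes, compute 100 FastICA components, turn their extreme weights positive and keep interpretable ones with kurtosis above 3. I will judge marker coherence and cluster interpretability, since the single-gene tally is not a validated score of recovery.

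The main benchmark will use 40 µm, with identical runs at 10 and 20 µm to test finer mapping.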